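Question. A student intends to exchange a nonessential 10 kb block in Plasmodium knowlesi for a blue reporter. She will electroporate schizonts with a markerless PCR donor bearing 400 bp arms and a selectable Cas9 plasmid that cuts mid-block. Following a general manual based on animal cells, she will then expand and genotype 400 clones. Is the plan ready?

Model answer. The size of the screen is prescribed by a rule from another system. Rules of this sort preserve the conditions under which they were set, even where those conditions are gone. Earthworm tests show the danger, as a moisture percentage that suits artificial soil leaves natural soil too dry, because finer pores hold the water more tightly.

The manual's hidden condition is that animal cells seldom yield edits with arms 5 kb from the break. It makes her positives seem much rarer than they are, and she would maintain hundreds of needless cultures. P. knowlesi shows only a gradual loss with distance, probably because it lacks canonical end joining and unrepaired parasites die.

She should revise the plan, lengthening the arms before thinking of another guide. Her 400 bp arms should give about one positive in seven, very variably, which calls for some twenty clones. Arms of 800 bp should give about one in two, so 8 to 12 clones would leave spares. As these are rough estimates, she should measure the blue fraction after recovery before cloning.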